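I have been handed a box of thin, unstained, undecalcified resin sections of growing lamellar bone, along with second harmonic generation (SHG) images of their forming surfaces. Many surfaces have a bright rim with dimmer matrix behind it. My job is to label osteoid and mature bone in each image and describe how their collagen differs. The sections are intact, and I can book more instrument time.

My instinct is to call the brightest matrix mature bone, since its fibrils are densely packed. Here that would probably reverse my labels. Deep, unmineralized osteoid should be brighter despite having far fewer fibrils. Its molecules appear to be ordered already, which is enough for SHG, and mineral may dim the bone beside it.

So I need labels that come from mineral. I will collect backscattered electron images of these very sections, since even the next slice differs too much for a band around 8 µm wide. I will register the pairs on osteocyte lacunae. Outer edges would mislead me because osteoid can vanish in backscatter.

The bordering strip with SHG but little or no mineral becomes my provisional deep osteoid. Under crossed polarizers, its birefringence should continue into the lamellae. Then I will subtract background from both regions and divide osteoid by similarly oriented bone, skipping the mineralization gradient. I expect a ratio above one, but the evidence is thin, so I will check each animal. Any claim about fibril numbers will need transmission electron microscopy.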